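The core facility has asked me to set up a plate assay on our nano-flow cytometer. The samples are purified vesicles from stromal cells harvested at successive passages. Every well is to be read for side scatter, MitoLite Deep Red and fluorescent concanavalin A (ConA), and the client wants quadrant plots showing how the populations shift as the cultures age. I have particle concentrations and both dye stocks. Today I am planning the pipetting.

Most people would make one master mix, since the dyes have different targets. But adding ConA together with MitoLite can all but eliminate MitoLite detection. The dyes meet in the well, so I can't count on a different detector to save me. An empty double-positive quadrant would look just like biology.

I'll do two dispensing rounds with individually titrated dyes. MitoLite goes in first, at room temperature under foil. ConA follows about an hour later with no wash, and I'll dilute and read at around two hours.

That interval isn't optimized, and the limited evidence comes from particle tracking, so I need a pilot on this cytometer. One preparation will fill unstained, single-dye, premixed and staggered wells, with volumes, concentrations and exposure times matched as closely as possible. In each colour, I'll calculate positive events over scatter events, then divide the two-dye value by the single-dye value. I want ratios near one. If the staggered wells fall short by more than replicates vary, I'll extend the first incubation or lower the ConA.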